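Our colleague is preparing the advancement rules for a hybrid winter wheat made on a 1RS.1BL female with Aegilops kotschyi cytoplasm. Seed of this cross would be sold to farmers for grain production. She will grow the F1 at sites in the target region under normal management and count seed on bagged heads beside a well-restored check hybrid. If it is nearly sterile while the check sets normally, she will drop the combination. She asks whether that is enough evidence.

The rule is sound. Near sterility in an F1 becomes misleading when it is used to declare that the pollen parent has no restorer. In this cytoplasm, some wheats give almost seedless F1s with the Pavon 1RS.1BL tester, and yet their 1B supports ordinary single-copy seed set in the greenhouse after one backcross to the maintainer. Had she been cataloguing restorer alleles, I would have asked for that extra generation.

Her decision, however, concerns the F1 that farmers would sow, measured under the conditions in which they would grow it. Their harvest depends on those plants shedding enough pollen. Fertile backcross descendants would have a different genetic makeup and would put no grain in that crop, so neither outcome of a backcross could change her choice. The check hybrid already guards against blaming the cross for bad weather or damage from bagging.

I recommend approving the plan as written. If the F1 is nearly sterile beside a fertile check, she should reject that hybrid and give its plots to the next candidate.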